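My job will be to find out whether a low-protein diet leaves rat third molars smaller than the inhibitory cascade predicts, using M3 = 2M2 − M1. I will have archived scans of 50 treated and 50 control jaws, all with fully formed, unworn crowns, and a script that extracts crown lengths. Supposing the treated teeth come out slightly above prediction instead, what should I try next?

Different wear on different diets is the obvious suspect, but unworn crowns dispose of that. I am more uneasy that every number will pass through one definition of the trait.

If I add samples or rerun the statistics, that definition comes along unchanged, and I grow more certain without ever testing it. I remember that plankton can be classed as feeding or photosynthesising depending on which database their RNA is matched against, probably because each reference misses different genes. No amount of resampling reads uncovers that.

My equivalent of the database is the script's use of length. If the treated third molars are long but narrow, I could dismiss a real shortfall in area. I don't know that diet does this, and the evidence for such reversals comes from a single species.

Still, the same teeth can lie above the cascade prediction by length and below it by area, so widths come next. I'll extract replicate maximum widths from all 100 jaws and multiply by length. Then I'll calculate D = (M3 − 2M2 + M1)/M1 under each measure, with 95% intervals for each group's mean and for the difference from controls. Neither measure is established as better, so I mustn't adopt area just because it suits the hypothesis. My report will give the direction for length and the direction for area, side by side.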